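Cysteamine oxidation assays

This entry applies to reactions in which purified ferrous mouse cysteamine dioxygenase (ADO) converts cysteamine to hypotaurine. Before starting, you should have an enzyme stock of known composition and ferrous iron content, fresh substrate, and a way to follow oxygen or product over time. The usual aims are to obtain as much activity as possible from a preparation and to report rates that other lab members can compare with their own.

1. Make the reaction 55% glycerol by volume. Ordinary aqueous buffer gives only about a seventh of this activity at low cysteamine, and under half at saturation. Glycerol probably promotes productive, bidentate substrate binding at the iron. Small additions achieve little.
2. Per 1 mL, mix 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES (pH 8) and 50 µL of 1 M NaCl, reserving the remainder for water, enzyme and substrate. Deduct glycerol supplied by the enzyme stock, because the final percentage is what matters.
3. Leave out sucrose, PEG-200 and bovine serum albumin, since all three inhibit.
4. Equilibrate with air at 25 °C, add enzyme, and start with cysteamine. Continue gentle aeration, as oxygen enters viscous mixtures slowly.
5. On first use, measure initial rates at 0, 40 and 55% against enzyme-free blanks, because the supporting evidence is narrow.
6. Verify hypotaurine formation, since oxygen uptake can be uncoupled. Glycerol affects ionization, so dilute mass spectrometry samples and match the standards.
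7. Record the best percentage and use it in every comparison. Otherwise, solvent differences will look like enzyme differences.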